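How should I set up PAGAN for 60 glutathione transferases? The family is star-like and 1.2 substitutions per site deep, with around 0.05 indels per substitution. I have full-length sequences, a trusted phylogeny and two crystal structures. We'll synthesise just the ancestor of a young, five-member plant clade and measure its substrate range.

You have outside knowledge that could steer the aligner, and such steering can improve one region of a result while degrading another. For families like yours, simulations indicate that a correct guide tree worsens PAGAN's ancestors near the root, for unknown reasons.

That matters only if you use one of those ancestors. Your root may well suffer, but the node you'll synthesise is shallow, where the same guidance tends to help.

So do the ordinary thing and supply your phylogeny to PAGAN. Leave the alignment untrimmed, run marginal reconstruction with likelihood-based indel inference on that same tree, and take the sequence at the base of your plant clade.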